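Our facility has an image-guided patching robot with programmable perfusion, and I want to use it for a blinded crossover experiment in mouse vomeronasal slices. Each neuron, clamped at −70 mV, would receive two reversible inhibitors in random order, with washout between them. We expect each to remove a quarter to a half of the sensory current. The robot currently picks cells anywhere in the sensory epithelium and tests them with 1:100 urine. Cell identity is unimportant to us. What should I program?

Change the test solution and the search area first. A robot faces the same recording noise as a person, and urine will give it only a few picoamperes to work with. Your inhibitors would each remove about one picoampere, and their difference would be smaller still. Randomizing the order cannot fix that.

Load freshly diluted 10 nM 17β-estradiol 3,17-disulfate (E1050), with matched DMSO in every line, and restrict targeting to apical neurons. Budget for roughly 500 pA in a responder, so that a quarter of the signal exceeds 100 pA. Have the software abandon silent cells promptly. Around nine in ten will probably be silent, and possibly far more, whereas urine would activate about four in ten.

For each responder, run 5 s pulses through control, first inhibitor, washout, second inhibitor and final washout. Compute 1 − I(drug)/I(preceding control) for both compounds and compare them within the cell.

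Support for currents this large comes from a single laboratory, so begin with vehicle-only runs to check that they are big enough and last through your sequence.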